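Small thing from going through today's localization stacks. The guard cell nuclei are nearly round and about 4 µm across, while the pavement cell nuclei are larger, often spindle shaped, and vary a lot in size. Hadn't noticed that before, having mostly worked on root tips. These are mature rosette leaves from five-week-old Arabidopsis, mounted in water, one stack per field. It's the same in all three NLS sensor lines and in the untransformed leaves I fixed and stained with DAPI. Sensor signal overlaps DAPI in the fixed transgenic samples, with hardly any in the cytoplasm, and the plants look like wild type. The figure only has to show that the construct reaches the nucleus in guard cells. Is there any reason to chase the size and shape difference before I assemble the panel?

No, that is normal leaf biology. Arabidopsis guard cells stay at 2C and have small, round nuclei, while pavement cells endoreduplicate to varying degrees and have larger, often elongated ones. Your untransformed DAPI samples already show that the sensor isn't responsible.

Go ahead with the panel. Show sensor, DAPI and merge from a fixed transgenic leaf, with brightfield to identify the guard cells and a 5 or 10 µm scale bar. Use a single section or project only the slices through the stoma, so that underlying mesophyll doesn't look like cytoplasmic signal. If a pavement nucleus is in frame, just mark the guard cell nuclei with arrowheads.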